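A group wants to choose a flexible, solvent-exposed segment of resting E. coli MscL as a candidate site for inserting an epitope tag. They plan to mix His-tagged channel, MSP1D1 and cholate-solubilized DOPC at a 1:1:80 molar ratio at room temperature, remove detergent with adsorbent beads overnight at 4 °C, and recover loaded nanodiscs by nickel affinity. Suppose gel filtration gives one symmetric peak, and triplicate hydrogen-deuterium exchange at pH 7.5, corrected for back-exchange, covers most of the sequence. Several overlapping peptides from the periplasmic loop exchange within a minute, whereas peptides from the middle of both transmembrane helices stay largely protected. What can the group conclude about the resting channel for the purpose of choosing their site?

The loop exchanges quickly while both helices stay protected, which is what I would expect from a folded channel in a bilayer. The question is whether this preparation represents the resting state well enough to choose a site.

MscL needs a tension of roughly ten millinewtons per meter to open, and expands by about twenty square nanometers. Nothing here supplies a sustained pull of that size. DOPC has chains long enough to favor the closed state, and it stays fluid well below 4 °C, so overnight assembly in the cold should not trap the protein in gel-phase lipid.

Crowding deserves a quick estimate. An MSP1D1 disc offers around 45 square nanometers of bilayer, and the closed channel occupies about twenty. That leaves some 35 lipids per leaflet, or one to two layers. This could hinder opening, but opening is not being studied. The mixing ratio may affect yield, yet nickel capture removes empty discs, and the symmetric peak argues against substantial aggregation.

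At pH 7.5 and room temperature, unprotected amides exchange in roughly a tenth of a second to a second. Exchange within a minute therefore allows protection of tens to hundreds of times, so the loop could have transient structure. A tag site does not require complete disorder, however. Back-exchange would erase label rather than create it, and has been corrected for, while overlapping peptides and triplicates make a misassignment unlikely. The protected helices argue against general unfolding.

I would conclude that the periplasmic loop is solvent-accessible and relatively flexible in what is very probably the closed channel, and choose the stretch shared by the fast peptides as the candidate site. I am confident enough to proceed without further nanodisc work. Because the loop can influence gating and the insertion will appear in all five subunits, tolerance remains an expectation, so I would check that the tagged channel binds its antibody and still protects cells against osmotic downshock.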